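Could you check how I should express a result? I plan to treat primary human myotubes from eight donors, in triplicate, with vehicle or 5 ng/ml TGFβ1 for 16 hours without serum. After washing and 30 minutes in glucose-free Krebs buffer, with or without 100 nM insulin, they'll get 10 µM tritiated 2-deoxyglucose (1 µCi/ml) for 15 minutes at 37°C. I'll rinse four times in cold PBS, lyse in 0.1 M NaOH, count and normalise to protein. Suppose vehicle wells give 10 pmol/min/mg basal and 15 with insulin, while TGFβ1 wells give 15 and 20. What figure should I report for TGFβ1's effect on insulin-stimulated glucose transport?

Over 16 hours, a myotube exposed to TGFβ1 has time to change its transporter abundance and metabolism. Washing and 30 minutes without glucose will not undo those changes, and that interval is long enough for insulin to recruit GLUT4 but short for a major starvation response. The cell then takes up deoxyglucose and traps it by phosphorylation. At 10 µM, the load on hexokinase and ATP is small. Assuming roughly 0.2 mg protein and 1 ml per well, even the highest rate removes under 1% of the tracer. Cold rinses retain the phosphorylated product, so the counts should reflect the intended state.

Some tracer could nevertheless enter without transporters or remain outside the cells. Deoxyglucose crosses lipid bilayers poorly and four rinses remove most extracellular label, so this is probably a minority of the signal. More importantly, background shared by basal and insulin wells cancels on subtraction. To hide a treatment effect on that difference, it would have to change with insulin, and differently after TGFβ1, which is unlikely. Cytochalasin B wells would refine the absolute rates and ratios.

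The choice of expression matters more. Uptake with insulin rises from 15 to 20, or 33%, but basal uptake rises by the same 5 units. Fold stimulation falls from 1.50 to 1.33 solely because the denominator grows. Neither ratio alone shows a change in the transport that insulin adds.

The figure to report is therefore no change in the insulin-stimulated increment: 5 pmol/min/mg in both groups, a difference of zero, with a confidence interval calculated from the eight paired donor differences. All four rates should accompany it, along with the separate finding that TGFβ1 raises basal uptake by 5 pmol/min/mg, or 50%.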